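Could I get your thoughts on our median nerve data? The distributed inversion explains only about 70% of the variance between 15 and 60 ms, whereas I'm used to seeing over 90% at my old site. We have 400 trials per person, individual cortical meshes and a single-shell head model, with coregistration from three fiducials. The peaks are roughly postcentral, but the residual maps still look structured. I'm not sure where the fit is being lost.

I'd first suspect signal that the forward model cannot represent, especially stimulus artefact. Before chasing it, match your old site's window, filters and mode reduction, since variance explained after reduction can be much higher.

Then plot residual power over time and inspect its leading spatial component to separate these causes:

1. An early residual resembling the stimulus artefact suggests its tail or filter ringing. Interpolate across the pulse, roughly 2 ms before to 8 ms after, before filtering or downsampling.

2. A residual that tracks the 20 and 35 ms peaks suggests forward model error. Three fiducials can leave you 5 to 10 mm out, so check the alignment and head movement, and refine with head shape if available. Confirm that projections and gradient compensation also reach the lead fields.

3. A dipolar residual growing after 40 ms suggests that the priors are excluding sources. Retain more temporal modes, relax sparsity or reduce regularisation.

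4. A residual confined to isolated sensors suggests bad channels, which you should exclude.

As a cross-check, fit one free dipole at the 20 ms peak, which should usually explain around 90% over contralateral sensors. A good fit away from the posterior bank of the central sulcus implicates coregistration. If it's still unclear, run an old-site dataset through this pipeline, or record a phantom, to separate analysis from acquisition.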